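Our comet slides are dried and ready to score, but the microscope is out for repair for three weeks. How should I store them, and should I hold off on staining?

Store them dry and unstained at room temperature, and stain once the microscope is back. Dried comet slides keep for months, so three weeks is no problem, whereas fluorescent stain can fade.

1. Make sure they are completely dry, since trapped moisture encourages mold. If in doubt, leave them overnight somewhere free of dust.
2. Put them in a closed slide box without coverslips, and seal the box in a bag with silica gel. A drawer is better than the fridge, where condensation is a risk.
3. When you are ready to score, rehydrate in distilled water for 10 to 30 minutes.
4. Apply your usual stain, or SYBR Gold at 1:10,000 in TE for about 30 minutes in the dark, then rinse briefly. Stain only what you can score that day.

Any slides you have already stained can be stored the same way and restained if faint. Start with a spare or positive control slide to reset the exposure, because the repair may change the illumination, then keep those settings for the whole set.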